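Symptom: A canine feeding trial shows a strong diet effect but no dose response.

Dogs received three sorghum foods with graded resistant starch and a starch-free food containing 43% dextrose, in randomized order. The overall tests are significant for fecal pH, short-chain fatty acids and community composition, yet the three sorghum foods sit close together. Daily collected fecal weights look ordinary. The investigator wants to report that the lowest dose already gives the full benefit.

Probable cause: The apparent plateau may come from an unwell control group. Heavy dextrose feeding can produce diarrhea, likely by osmosis, along with higher pH, much lower fatty acids and a different bacterial community. Ordinary fecal weights do not exclude this, since liquid stool escapes collection.

Diagnosis: Before reading the fermentation data, list stool consistency, fecal dry matter, food eaten and weight change for each food. Good stools score 3.5–4 on the five-point scale where 1 is liquid. Not all laboratories see the same response, so verify it from your records.

Remedy:

- If the control stools were watery, attribute the large differences provisionally to diarrhea and refit the model using only tolerated foods. Should these still look alike, report no detectable effect within the range fed, and drop the claim of full benefit.
- If the stools were well formed, retain the control comparison.
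- If nobody scored them, say that diarrhea remains a likely explanation.

Dividing wet concentrations by the dry matter fraction adjusts for dilution, but does not make a diarrheic control valid.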